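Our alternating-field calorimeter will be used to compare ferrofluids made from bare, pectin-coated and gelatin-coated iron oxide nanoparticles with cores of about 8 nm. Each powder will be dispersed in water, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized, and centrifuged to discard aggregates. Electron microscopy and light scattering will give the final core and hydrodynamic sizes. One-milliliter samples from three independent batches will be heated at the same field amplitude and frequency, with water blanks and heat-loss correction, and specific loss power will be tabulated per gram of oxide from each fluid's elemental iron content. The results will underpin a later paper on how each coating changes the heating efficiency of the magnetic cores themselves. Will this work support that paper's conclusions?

The later paper needs differences in watts per gram to reflect what the coatings do to the cores, so the preparation has to leave the three materials comparable. Centrifugation removes aggregates, but it also selects by size, possibly differently for each coating. Near 8 nm, heating depends steeply on core volume. Still, microscopy on the final fluids would reveal such a shift, so it can be accounted for.

The coatings also increase drag, which could change heating through particle rotation. With a typical anisotropy of 20 kJ per cubic meter, however, an 8 nm core has a reversal barrier only slightly above thermal energy. Its moment relaxes in nanoseconds, while rotation takes microseconds, so drag should hardly matter.

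Citric acid troubles me more. It stabilizes particles by binding surface iron, and warm acidic citrate also dissolves iron oxide. The dose is about 7.8 millimoles, against roughly 13 millimoles of iron in a gram of bare oxide and less in a coated powder. With about 145 square meters of surface per gram, a monolayer needs only around half a millimole. That leaves enough excess to complex a substantial share of the iron, depending on exposure time. It could also displace some polymer.

Where would the dissolved iron go? Citrate keeps it soluble through neutralization, and centrifugation leaves it in the retained fluid. Elemental analysis then counts it as oxide, although it produces essentially no heat. If dissolved iron made up 30 percent of the bare sample's total and 10 percent of a protected sample's, identical cores would appear about 29 percent better when coated. Sizing the surviving particles cannot correct that denominator, water blanks miss it, and three batches would reproduce it.

As planned, I think the work is unlikely to support those conclusions, because protection against dissolution could pass for improved heating, though I cannot predict by how much. I would remove soluble iron by ultrafiltration before both calorimetry and iron analysis, and confirm that the washed particles retain their coatings.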